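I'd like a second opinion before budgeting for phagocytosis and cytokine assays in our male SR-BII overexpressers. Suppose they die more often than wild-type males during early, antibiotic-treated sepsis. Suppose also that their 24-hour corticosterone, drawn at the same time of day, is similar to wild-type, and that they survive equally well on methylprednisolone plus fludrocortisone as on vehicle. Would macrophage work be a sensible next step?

Yes, it would. The reason to pause arises in males with liver-directed overexpression of the other splice variant, SR-BI. Their corticosterone response to sepsis is blunted and steroids improve their survival, so their extra deaths cannot simply be assigned to immunity.

In your scenario, both warning signs are missing. Corticosterone shows no clear deficit, and steroids offer nothing over the line's own vehicle arm. SR-BII overexpressers do lose adrenal lipid, but that alone doesn't demonstrate a hormone shortage. Pursuing non-adrenal mechanisms is reasonable, so go ahead with the phagocytosis and cytokine assays.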